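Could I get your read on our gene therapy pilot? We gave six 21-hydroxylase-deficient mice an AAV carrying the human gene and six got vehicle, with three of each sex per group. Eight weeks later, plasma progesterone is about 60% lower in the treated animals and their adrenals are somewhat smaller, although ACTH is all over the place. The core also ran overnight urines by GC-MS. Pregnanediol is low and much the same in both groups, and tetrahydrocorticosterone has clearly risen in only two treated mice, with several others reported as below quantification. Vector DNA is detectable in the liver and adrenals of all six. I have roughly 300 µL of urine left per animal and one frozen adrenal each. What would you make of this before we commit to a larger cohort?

The progesterone drop is encouraging, and smaller adrenals fit partial correction, but you haven't yet shown restored corticosterone production. ACTH swings with handling, so its scatter says little.

I wouldn't count the urines against you. Mice hydroxylate steroids extensively, so pregnanediol may miss the progesterone excess. The marker to try in both sexes is tetrahydroprogesterone with three extra hydroxyls, tentatively at 6, 11 and 16. Also check whether your two tetrahydrocorticosterone responders are female, since it can be undetectable even in healthy males.

Before scaling up, I would do three things:

- Measure corticosterone, 11-deoxycorticosterone and progesterone by LC-MS/MS in any leftover plasma. Higher product-to-progesterone ratios would support restored activity. Plot individuals by sex, since estrous cycling affects progesterone.
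- Keep the urine frozen while the core checks recovery, hydrolysis and any full-scan data for that marker (calculated methyloxime-TMS ions m/z 683, 652 and 562, shared by isomers, so check the whole spectrum and retention index). Spend it only once their method separates fresh wild-type and untreated mutant urine within each sex, normalized to creatinine. The marker isn't validated for treatment response, so check it against plasma progesterone.
- Cryosection each adrenal, using some sections for human CYP21A2 RNA and others to locate expression. Vector DNA doesn't prove expression, and the liver could be supplying the benefit. See whether your best plasma responders express most.

If plasma ratios and expression agree, go ahead, using a few new mice first if no plasma remains. Include wild types, baseline and fixed-time bleeds, an ACTH stimulation test and follow-up to at least 16 weeks, because cortical turnover dilutes AAV and the effect may fade.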